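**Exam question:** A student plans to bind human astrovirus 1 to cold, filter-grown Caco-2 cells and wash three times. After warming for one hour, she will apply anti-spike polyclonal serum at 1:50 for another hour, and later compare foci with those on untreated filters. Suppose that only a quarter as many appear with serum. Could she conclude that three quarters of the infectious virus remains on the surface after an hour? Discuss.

**Model answer:** The inference turns susceptibility to a probe into a statement about location. This works only if the probe acts on everything outside and has no influence on anything further along. Otherwise, the apparent timing reflects the probe as well as the movement.

Her probe is serum, and she would classify every infection that it prevents as a surface particle. She risks overstating the surface pool and reporting falsely slow uptake.

For astrovirus 1 in Caco-2 cells, genome release is half-maximal at about 43 minutes, whereas half-escape takes about 62 with a monoclonal and 120 with polyclonal serum. Since uptake precedes release, escape cannot simply be read as uptake. Concentrated antibody might hamper entry or postpone detectable infection, but neither explanation is established. She could conclude only that a quarter had escaped this serum under these conditions.

To time escape on her filters, she should fix the serum dilution, exposure and temperature, and sample from zero to 240 minutes, extending the series if counts still rise. She should report the time at which the escaped fraction reaches 0.5 together with those conditions. To establish when virus actually leaves the surface, she needs to inactivate external particles by a chemical or biochemical method that uses no antibody.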